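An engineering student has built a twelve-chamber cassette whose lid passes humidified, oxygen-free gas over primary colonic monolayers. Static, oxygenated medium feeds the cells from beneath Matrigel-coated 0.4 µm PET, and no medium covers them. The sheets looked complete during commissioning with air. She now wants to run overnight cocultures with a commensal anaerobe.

**Does commissioning with air validate the membrane?**
It does not. Under anaerobic gas with bacteria, most cells on this support can die or detach.

**What should she install?**
She should use 8 µm PET activated with plasma, aminosilane, and glutaraldehyde, gel collagen I on it, dry this to about 5 µm, rinse, and add Matrigel. Without the film, large pores prevent confluence.

**How can she verify it?**
Evidence is limited, so she should run both supports through the complete coculture in her cassette and compare whole-membrane coverage.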